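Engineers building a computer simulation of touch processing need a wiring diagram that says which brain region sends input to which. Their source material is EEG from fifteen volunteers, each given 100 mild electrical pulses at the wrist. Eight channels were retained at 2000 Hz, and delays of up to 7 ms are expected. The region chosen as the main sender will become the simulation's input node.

Because signals travel with delays, every voltage is approximately a weighted sum of earlier voltages plus noise. Here that history spans 0.007 × 2000 = 14 samples. A General Linear Kalman Filter updates the weights from prediction errors. Supplying all trials simultaneously accelerates updating but raises variance, so with adaptation constants around 0.02, false senders can rival the real one despite accurate predictions.

Averaging reduces variance. It follows that you should estimate each trial's weights alone, convert them to squared partial directed coherence, and average those networks. Accept some lag, and make the strongest sender your input node.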